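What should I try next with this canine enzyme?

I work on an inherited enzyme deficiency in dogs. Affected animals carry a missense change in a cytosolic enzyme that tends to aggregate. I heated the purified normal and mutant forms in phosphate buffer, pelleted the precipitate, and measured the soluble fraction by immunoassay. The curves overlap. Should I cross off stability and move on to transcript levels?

Heat-induced aggregation depends on a protein's surroundings. Cytoplasm holds hundreds of grams of macromolecules per litre, which pushes proteins to associate. Your buffer lacks this crowding, so the overlap could be a false negative.

Repeat the temperature series with both forms in plain buffer and in 30% Ficoll, keeping protein concentrations equal. Divide each reading by that form's unheated reading in the same medium, then see whether the mutant's midpoint falls below normal in Ficoll. How often this uncovers a defect is unknown, but check before dismissing stability.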